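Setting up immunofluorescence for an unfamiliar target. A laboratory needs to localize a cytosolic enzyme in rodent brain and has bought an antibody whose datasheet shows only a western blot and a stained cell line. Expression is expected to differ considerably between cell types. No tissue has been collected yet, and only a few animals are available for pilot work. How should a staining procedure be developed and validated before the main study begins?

Begin with conventionally fixed tissue, test a small grid of conditions on it, and plan an independent test of specificity from the outset. The datasheet does not establish that the antibody works in brain. First check published work and single-cell or in situ atlases to identify cell types with high and negligible expression, which provide internal controls.

Perfuse two animals with 4% paraformaldehyde. Postfix one hemisphere from each for 2 to 4 hours and the other overnight at 4 °C, sink in 30% sucrose, and cut 30 to 40 µm floating sections. Spare series keep at -20 °C in cryoprotectant, so these brains can supply the whole grid. Unfixed cryosections are a poor starting point because soluble enzymes can wash out.

For each fixation, compare three antibody dilutions, such as 1:100, 1:500 and 1:2,000, with and without retrieval in citrate, pH 6, at 80 °C for 30 minutes. Block in 5% normal serum with 0.3% Triton X-100, incubate in primary for one or two nights at 4 °C, and apply a cross-adsorbed secondary at 1:500 for two hours. Far-red detection reduces interference from autofluorescence. Choose the condition that best separates expected positive and negative cells. If all are weak, try pH 9 retrieval or tyramide amplification before changing antibody. If cell types expected to express modestly remain blank, compare tissue fixed briefly in 1% paraformaldehyde throughout, accepting softer sections. Routine 4% can hide some enzymes, such as neuronal nitric oxide synthase in hippocampus, and shorter postfixation alone may not help.

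The strongest specificity control is loss of signal in identically processed knockout tissue, which another laboratory may be able to supply. Local knockdown is an alternative. Failing those, seek agreement with in situ hybridization or an antibody against a different epitope, and co-stain with cell-type markers. A single band of the right size in brain lysate is supportive. Include no-primary sections, but remember that neither these nor peptide blocking prove specificity.

Finally, repeat the chosen procedure on a fresh animal, set imaging so that the brightest cells do not saturate, and reserve enough of one antibody lot for the study.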